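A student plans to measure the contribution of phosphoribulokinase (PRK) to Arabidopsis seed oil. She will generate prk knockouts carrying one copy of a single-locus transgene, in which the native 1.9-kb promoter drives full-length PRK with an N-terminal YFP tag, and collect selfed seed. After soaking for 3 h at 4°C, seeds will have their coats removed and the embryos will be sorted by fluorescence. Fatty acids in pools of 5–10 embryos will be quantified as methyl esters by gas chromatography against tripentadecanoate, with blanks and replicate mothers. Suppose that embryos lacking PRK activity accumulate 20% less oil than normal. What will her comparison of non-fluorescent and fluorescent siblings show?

Following the PRK protein from its synthesis shows where the difficulty lies. It is made in the cytosol with an N-terminal transit peptide, which directs it into the plastid and is then cut off. Only in the stroma can it supply ribulose bisphosphate to Rubisco and support the carbon recapture that benefits oil synthesis.

Putting YFP in front of full-length PRK buries that targeting signal behind a folded protein. The fusion will most likely stay in the cytosol, where it can fluoresce perfectly well without restoring the plastid pathway. A modest tag effect on activity would only blur the comparison, but here the likely result is little or no rescue. Even if some protein were imported, processing would separate YFP from the enzyme, so fluorescence would be poor evidence of functional PRK.

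The later steps are less worrying. Selfing should give about three transgene carriers to one non-carrier, removing the coat excludes maternal tissue, and losses during fatty acid analysis should be similar in both classes. However, those steps would faithfully compare two sets of embryos that both lack plastid PRK. The trouble will probably appear earlier still, because the mothers need this same transgene to run their Calvin cycle. Unrescued knockouts should be pale, arrested seedlings that depend on supplied sugar and are unlikely to set useful seed.

She will therefore probably fail to obtain healthy mothers. If she does get seed, I expect fluorescent and non-fluorescent siblings to have about the same oil content, both low, which would hide the true 20% effect. She should rebuild the construct with YFP at the C terminus, or between the transit peptide and the mature enzyme, then confirm plastid fluorescence and normal growth on soil. With rescue established, including wild-type oil levels in carriers, non-fluorescent embryos should contain about 20% less oil than their fluorescent siblings.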